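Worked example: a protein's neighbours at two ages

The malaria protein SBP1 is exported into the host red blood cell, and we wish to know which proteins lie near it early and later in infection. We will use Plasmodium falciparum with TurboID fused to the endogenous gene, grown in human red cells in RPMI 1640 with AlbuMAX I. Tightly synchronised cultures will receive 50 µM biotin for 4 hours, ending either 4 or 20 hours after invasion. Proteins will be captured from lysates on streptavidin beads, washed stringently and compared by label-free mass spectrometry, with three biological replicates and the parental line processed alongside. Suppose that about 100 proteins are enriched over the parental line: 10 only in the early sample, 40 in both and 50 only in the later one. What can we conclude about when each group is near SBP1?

I first want to know what makes a biotin pulse define a time window. TurboID pulses were established largely in mammalian cells in DMEM, which has no added biotin, so the enzyme is fairly starved beforehand. Those cells also remove old labelled proteins through turnover and division.

Do I have either property here? RPMI 1640 contains about 0.8 µM biotin, enough to support substantial labelling by TurboID over many hours. The mark is covalent, the parasite doesn't divide between these harvests, and exported proteins can persist in the red cell. Even labelling at a fifth of the pulse rate for 16 hours would roughly rival the four-hour pulse. The parental line can't reveal this, because it lacks the enzyme.

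I therefore read the later sample as a cumulative record. The 40 shared proteins were near SBP1 by four hours, but may have left long before 20 hours. The 50 later-only proteins probably became neighbours, or accumulated detectable label, sometime after four hours, not necessarily at 16–20 hours. The 10 early-only proteins are plausible early neighbours that were subsequently degraded or fell below detection.

To assign real windows, I would grow the parasites in biotin-free RPMI, which blood stages tolerate, starting in the preceding cycle, and include unpulsed tagged cultures at both ages.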